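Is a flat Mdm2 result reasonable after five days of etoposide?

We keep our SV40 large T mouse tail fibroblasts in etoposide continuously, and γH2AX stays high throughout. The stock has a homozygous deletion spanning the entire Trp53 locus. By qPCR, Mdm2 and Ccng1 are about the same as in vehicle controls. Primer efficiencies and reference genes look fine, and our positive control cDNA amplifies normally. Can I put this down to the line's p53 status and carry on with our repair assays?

Yes, you can. Damage induces those two genes mainly through p53, and your cells have no copy of the gene that encodes it.

There is a similar situation in which I would answer differently. People sometimes call a mouse fibroblast line p53-deficient purely because it expresses large T. Such cells still make the protein, and a heavy, unrelenting signal, such as that from telomeres stripped of TRF2, can induce p53 targets and halt growth anyway. For those lines, you have to examine the pathway before using its inactivity as an explanation.

Your homozygous deletion settles the matter, since there is no inhibited pool of p53 that five days of drug could bring into action. The γH2AX supports that the treatment worked, and your qPCR controls show that the assay did.

Report the fold changes against vehicle with their confidence intervals, describe the cells as Trp53-null, and state that the lack of induction is expected for that genotype. Then go ahead with the repair assays. This result needs no further troubleshooting.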